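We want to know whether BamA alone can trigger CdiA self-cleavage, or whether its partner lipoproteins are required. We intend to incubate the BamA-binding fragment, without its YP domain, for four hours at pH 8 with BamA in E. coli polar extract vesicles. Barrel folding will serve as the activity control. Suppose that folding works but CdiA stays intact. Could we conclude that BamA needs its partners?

No such conclusion would follow, because your control and your experiment ask the protein to do different things. A positive control vouches only for the steps that it shares with the test. If the test includes an additional step that the environment blocks, the failure looks exactly like a missing component.

Here the control shows that BamA can catalyse folding in these membranes. CdiA apparently bypasses that gating activity, binding BamA and then inserting on its own. Folding therefore cannot tell you whether the bilayer suits CdiA. You would be blaming absent lipoproteins for a negative result that the lipid is enough to produce.

For this fragment, polar extract gives no detectable cleavage, whereas BamA by itself is effective in saturated phosphatidylcholines with C10 to C14 chains. DMPC works best, possibly because its thickness resembles that of the outer membrane, though that is unproven.

Ask your question in DMPC, at about 600 lipids per BamA. Use 2.5 µM receptor and 1 µM CdiA, and hold the reaction at 25 °C, since this lipid melts near 24 °C. You should see over 70% cleavage by four hours. To attribute it to BamA, include empty liposomes, where about a tenth is cleaved, and a receptor-binding mutant of CdiA, which should fall close to that background.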